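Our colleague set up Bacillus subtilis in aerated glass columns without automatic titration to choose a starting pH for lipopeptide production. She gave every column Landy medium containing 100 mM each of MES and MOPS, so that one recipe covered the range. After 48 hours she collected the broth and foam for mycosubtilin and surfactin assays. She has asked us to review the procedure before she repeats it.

Lipopeptide titers can depend on the buffer itself: 100 mM MES can lower mycosubtilin to about a sixth of its level in MOPS. Her uniform recipe may therefore handicap every column. Evidence on blends is lacking, so she should check hers against plain MOPS at one starting pH. For the main series, she should use just 100 mM MOPS and allow the extra drift. She should also replace the single harvest with sampling every 12 hours for three days or more, to catch both delayed surfactin and any mycosubtilin peak before it declines.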